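Turning an activity down seldom abolishes it, and what remains can be large enough to spoil a baseline. Two things I've been reading make the point.

Plant cells with an inducible gene for making the hormone auxin can express enough without inducer to boost callus growth. Anyone using those cells as the zero will miss the benefit, or even conclude that the gene inhibits growth.

In mouse mammary tracing, a permanent label should switch on only with doxycycline, in basal cells. Pregnancy can produce labelled luminal cells without the drug, probably through promoter leak, exaggerating conversion between the cell types. Both designs trust an unmeasured "off".

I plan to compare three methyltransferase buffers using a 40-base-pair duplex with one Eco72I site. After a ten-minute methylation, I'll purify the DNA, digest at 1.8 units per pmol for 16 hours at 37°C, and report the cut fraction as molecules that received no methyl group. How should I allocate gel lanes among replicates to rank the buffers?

My unmeasured "off" is the duplex methylated on one strand, which a brief reaction could leave in quantity. Like the uninduced cells, it contributes signal that I was counting as zero. I would overestimate untouched DNA and could misrank the buffers, however many replicates I ran.

At this dose and time, Eco72I cuts unmethylated DNA completely, fully methylated DNA hardly at all, and either hemimethylated form by roughly half, for reasons unknown. I'll reserve four lanes per gel for those synthetic standards and give the rest to replicates. With h as the measured hemimethylated cutting, my cut fraction is C = N + hH, where N is unmethylated and H hemimethylated. That can't isolate N, so I'll report incomplete methylation as lying between C and C/h, and rank buffers on that only where the ranges separate.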